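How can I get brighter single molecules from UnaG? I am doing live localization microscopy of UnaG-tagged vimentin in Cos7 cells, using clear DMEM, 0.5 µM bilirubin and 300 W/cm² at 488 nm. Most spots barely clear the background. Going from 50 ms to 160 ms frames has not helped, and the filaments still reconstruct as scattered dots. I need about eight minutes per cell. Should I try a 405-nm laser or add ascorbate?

Skip both. UnaG needs no ultraviolet activation, and ascorbate barely affects its off-switching. What you need is glucose oxidase and catalase alongside your bilirubin.

People avoid this because the cells are alive and UnaG's switching involves oxidation. However, blinking carries on with the scavenger, and oxygen is costing you photons. The off-rate per second is about 0.10 times the intensity in W/cm² in air, versus 0.02 times with scavenger. Your flashes currently average about 33 ms, so longer frames mostly add background. Scavenging stretches them to about 170 ms, and your 160 ms frames should collect roughly 1,200 photons per event.

Make phenol-red-free, high-glucose DMEM containing 2% w/v glucose and 75 mM HEPES at pH 8 to absorb the acid produced. At the microscope, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and your bilirubin. If spots overlap, drop the bilirubin to 0.3 µM.

This mixture also protects against light damage, probably by reducing reactive oxygen species. The evidence is limited, so return cells to growth medium and check their internal movement and viability against unilluminated neighbors for several hours.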